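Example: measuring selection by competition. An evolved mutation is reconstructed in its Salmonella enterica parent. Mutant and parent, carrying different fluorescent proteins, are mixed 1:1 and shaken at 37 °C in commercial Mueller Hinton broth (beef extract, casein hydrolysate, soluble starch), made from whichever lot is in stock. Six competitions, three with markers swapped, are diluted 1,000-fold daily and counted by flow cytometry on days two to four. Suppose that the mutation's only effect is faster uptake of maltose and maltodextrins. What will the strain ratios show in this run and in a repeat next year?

The obvious expectation is that the mutant gains steadily with either marker, giving a selection coefficient that can be reproduced next year. Each 1,000-fold dilution allows about ten generations, so a 2% advantage per generation would raise the ratio roughly 1.5-fold between days two and four.

But faster uptake pays only if there is something to take up. Salmonella makes little use of intact starch, so the mutant depends on the maltose and short dextrins that accompany it. The recipe does not fix their amounts, which depend on how the starch was processed and heated. In a broth otherwise poor in sugar, that variable supply is the mutant's entire advantage. All six competitions share the broth, so their agreement cannot reveal this.

The mutant should therefore rise in a lot rich in maltodextrins and stay near 1:1 in a poor one, and next year's coefficient may differ substantially. Reserve one lot, prepare it consistently, and compare other lots with and without added maltodextrin. The fitness measured applies to that batch of broth.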